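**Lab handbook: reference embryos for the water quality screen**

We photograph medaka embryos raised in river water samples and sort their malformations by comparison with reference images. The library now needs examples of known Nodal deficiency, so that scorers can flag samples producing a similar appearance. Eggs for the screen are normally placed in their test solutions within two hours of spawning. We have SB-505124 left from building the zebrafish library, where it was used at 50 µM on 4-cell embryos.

Run the reference plate on its own, later schedule. Loading it with the river samples would expose cleaving medaka to SB-505124, and at that age the drug is expected to make them disintegrate. Such images would teach scorers nothing about Nodal.

1. **Free the eggs from their cluster with forceps and keep the chorions.** The inhibitor works without their removal.
2. **Hold them in clean medium in a 24-well plate at 28 °C.** Use 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. This carries them through the vulnerable period unexposed.
3. **Confirm stages 10–11 under the microscope and write the stage down.** Embryos become blastulae at around 6–8 hours, but eggs from different females can differ in age. Remove those still cleaving, which risk destruction, and those gastrulating, in which Nodal has already signaled.
4. **Replace the medium with 7.5 µM inhibitor and leave it on.** Multiply batch volume by target concentration and divide by stock concentration: 16 mL takes 12 µL of 10 mM stock. Medaka need far less than our zebrafish did.
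5. **Give siblings the same solvent dilution.** They reveal whether damage comes from handling or poor eggs.
6. **Acquire images every 5 minutes from about hour 8 to hour 45 after fertilization, at 28 °C.** A shorter run may show little, since yolk, oil droplets and filaments conceal defects before late segmentation.
7. **File only intact embryos as references.** Look for missing somites and a severely disrupted central nervous system, often with one central eye. List disintegrated embryos separately so that death is never labeled as the phenotype.
8. **Troubleshoot by the kind of failure.** If only drug wells break down, revisit the record from step 3. If defects are faint, alter the dose alone, because an earlier start risks the plate.

The recipe is not a proven optimum, and the early sensitivity is only sparsely described. It has not been established for other compounds, so it is no reason to reschedule the river samples. When changing strain or inhibitor, try several stages at each of several doses and record both survival and appearance.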